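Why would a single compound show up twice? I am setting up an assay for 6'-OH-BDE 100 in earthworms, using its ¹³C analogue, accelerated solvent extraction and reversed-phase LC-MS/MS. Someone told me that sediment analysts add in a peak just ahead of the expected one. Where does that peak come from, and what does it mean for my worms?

Its origin is unsettled. It is an unidentified hydroxylated pentabromodiphenyl ether. The parent may rearrange into it, or the standards may already contain an isomer that looks enriched when the parent is preferentially lost or suppressed. In the latter case, summing could bias results.

In sediment, both native compound and label give this earlier peak, and accelerated solvent extraction enhances it, so parent-only integration omits signal from both. That knowledge comes from practical experience in a single laboratory. The sediment default is to sum, and relative recovery is still only about half.

Worm tissue lies outside that experience, so look without presuming either way. Spike blank worm homogenate with known amounts of native compound and label before extraction, and use the labeled trace to locate the parent and any earlier peak. Calculate the native/label ratio twice, from parent areas and from each channel's summed areas, with calibrants integrated to match. Convert each result to recovery, 100 × found/added. Adopt whichever integration comes closer to 100%, a valid choice under either explanation, and report that recovery with your worm results.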